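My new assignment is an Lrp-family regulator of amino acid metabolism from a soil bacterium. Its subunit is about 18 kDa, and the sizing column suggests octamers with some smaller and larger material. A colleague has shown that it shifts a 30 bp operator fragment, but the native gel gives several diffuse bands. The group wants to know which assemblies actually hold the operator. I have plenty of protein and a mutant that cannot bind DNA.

I need mass and DNA content from the same band, and native mobility won't give me mass. Glutaraldehyde would preserve the oligomers for SDS-PAGE. It hardly reacts with duplex DNA, but that needn't mean losing the probe: lightly fixed p53 carries short duplexes through a cold SDS gel. That is established only for human and mouse p53, so testing retention comes first.

1. I'll order the operator and an unrelated duplex with different infrared dyes.
2. I'll titrate fresh glutaraldehyde over 0.01–0.5% and take a low level that preserves the native oligomer, since overfixing distorts mobility. The 0.025% used for p53 is only a guide.
3. Each 50 µl reaction gets no more than 2.5 µg protein and 250 ng DNA, with 15 minutes at 25°C before a 20-minute fixation.
4. I'll add SDS sample buffer and, to be safe, leave the tubes unheated.
5. My first gel will compare fixed complex, unfixed complex and probe alone. I want to see dye at protein bands only in the fixed lane.
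6. I'll use a 4–12% MOPS SDS gel at 150 V and 4°C. The usual endpoint is about 3.5 hours, with the 50 kDa marker three-quarters down, but I'll stop sooner to keep my small species.
7. I'll record fluorescence, then stain the protein and merge the pictures, allowing roughly 18 kDa per duplex.

If retention works, I'll compete the two probes in one tube, because a labelled band alone doesn't prove sequence recognition. Protein alone and the mutant should give ladders without dye. Dividing dye by stain will show which assemblies are relatively rich in DNA.

If nothing lights up, the probe may simply have escaped, so I can't conclude that binding is absent. Even success leaves the retained fraction unknown, which rules out affinities. Claims about copy number or geometry will need native gels and perhaps electron microscopy.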